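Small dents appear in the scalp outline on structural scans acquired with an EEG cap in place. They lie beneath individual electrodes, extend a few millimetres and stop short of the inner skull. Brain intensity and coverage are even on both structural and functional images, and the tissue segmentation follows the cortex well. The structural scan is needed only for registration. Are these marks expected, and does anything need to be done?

Yes, these marks are expected, and nothing needs to be done. The electrodes and gel disturb the magnetic and radiofrequency fields in their immediate surroundings, causing small patches of signal loss that look like dents in the scalp. The effect falls off quickly with distance. Yours stop short of the inner skull, brain intensity is even and the segmentation follows the cortex, so the structural scan is fine for registration.

Carry on with your usual pipeline, including the routine look at the functional to structural alignment. Judge that by the ventricles and cortical edge rather than the scalp outline. There is no reason to fill in the dents or acquire another scan without the cap.

Keep the original images with the scalp intact, since the marks show where the electrodes sat and can be handy if you ever want their positions for EEG source analysis.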